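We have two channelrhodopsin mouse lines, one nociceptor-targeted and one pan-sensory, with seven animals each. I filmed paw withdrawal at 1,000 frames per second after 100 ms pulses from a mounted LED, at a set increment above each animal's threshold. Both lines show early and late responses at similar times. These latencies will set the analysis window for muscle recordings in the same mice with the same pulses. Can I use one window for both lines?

Withdrawal latency depends on how light is delivered over time, because an abrupt onset fires afferents in synchrony. Lines that match under pulses can therefore differ under a slow ramp, which matters when pulse results are used to claim that they behave alike generally. Your window will be applied to the very pulses you have already tested, so your existing data are the right basis and ramps are unnecessary.

Plot the latency histogram for each line and divide early from late responses at the trough, often around 75 ms. Summarize the timing and proportion of each type for every mouse, and note how often there was no withdrawal.

If the ranges overlap as you describe, choose one window that starts at light onset and extends comfortably past the late cluster in both lines. Starting at onset captures muscle activity that precedes visible movement. Check that the window covers each individual's responses, keep the spot size and intensity settings unchanged, and go ahead with the recordings.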